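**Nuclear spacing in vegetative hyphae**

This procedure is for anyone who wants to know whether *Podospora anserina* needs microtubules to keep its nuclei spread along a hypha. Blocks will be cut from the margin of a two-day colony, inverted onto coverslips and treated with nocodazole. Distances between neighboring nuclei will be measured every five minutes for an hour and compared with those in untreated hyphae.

A quick run at a customary dose could wrongly declare spacing independent of microtubules. On these blocks, bundles survive as much as 175 µM nocodazole, although they promptly all but vanish at 350 µM. Those figures come from unquantified images, and labs disagree, so verify them.

1. Use a strain with labeled tubulin, because the nuclei cannot tell you whether the drug worked.
2. Dilute 30 mM stock to about 30, 100, 175 and 350 µM on the actual mount, which exposes inadequate doses whatever their cause. Inspect for crystals, as solubility at the highest dose is uncertain.
3. Give controls equal DMSO, up to about 1.2%, to confirm that solvent leaves bundles and spacing normal.
4. Photograph shallow and deep hyphae at once and 15 to 30 minutes later, because penetration may be uneven.
5. Measure only hyphae whose bundles have given way to a diffuse glow, and log the exclusions, since the rest don't test the question.

Adopt the lowest dose that clears. If it is 350 µM, test for harm with a washout control.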